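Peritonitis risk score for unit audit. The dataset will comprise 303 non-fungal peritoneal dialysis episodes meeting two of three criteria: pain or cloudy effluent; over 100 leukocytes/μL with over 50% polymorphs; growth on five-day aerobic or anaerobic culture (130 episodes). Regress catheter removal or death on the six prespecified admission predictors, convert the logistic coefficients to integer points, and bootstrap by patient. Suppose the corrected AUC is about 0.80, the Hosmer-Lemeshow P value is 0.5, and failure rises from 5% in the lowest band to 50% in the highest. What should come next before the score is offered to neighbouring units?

Your 173 culture-negative episodes, 57% of the total, made me wonder whether mild or sterile inflammation is flattering the score. Dialysate, including icodextrin, can occasionally irritate the peritoneum, and fibrin can cloud a bag. However, every culture-negative case must have met both the clinical and the neutrophil criteria, which excludes most mimics. Prior antibiotics, small inocula and delayed transport are likelier explanations, and they suppress growth without changing the diagnosis. Mimics would have to be numerous and concentrated in the low bands to create a tenfold risk gradient, which is unlikely. Culture results are also unknown at admission, so pooling matches how the score will be used.

Transfer between units matters more. Catheter removal is partly a local decision, and organisms and case mix vary. Bootstrapping your own patients cannot capture that, and a Hosmer-Lemeshow P of 0.5 says little about calibration elsewhere.

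You have a credible, internally validated score, and the next step is external validation. Freeze the points and bands, then apply them to consecutive episodes from neighbouring units with the same definitions, fungal exclusion and outcome window, aiming for roughly 100 failures. Check the AUC, calibration slope and observed against predicted failure in each band, and recalibrate if needed before offering it for audit.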